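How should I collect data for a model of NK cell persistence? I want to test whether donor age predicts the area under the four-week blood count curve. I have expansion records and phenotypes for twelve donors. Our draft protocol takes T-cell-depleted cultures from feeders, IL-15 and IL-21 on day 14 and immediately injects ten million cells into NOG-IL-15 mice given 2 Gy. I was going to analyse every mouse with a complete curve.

Fix the transfer first, or your complete curves may come mainly from the best-tolerated donors. NK cells fresh from cytokines can cause acute, donor-dependent weight loss, so dropout would not be random. T-cell depletion targets later graft-versus-host disease and cannot be trusted to stop this.

The main remedy is to wash every culture on day 12 and leave it for two days in cytokine-free medium, omitting IL-15 too. This need not cost you engraftment. Grow spare cells and stick to first-cycle cultures. Before injecting, recount live cells and verify against an unrested sample that CD69 has dropped while CD16, NKp46, NKG2D and CD38 remain.

Also, 2 Gy is probably too much for that strain. Start with 0.9 Gy, four days ahead.

Experience elsewhere is mixed and the data are sparse, so trial each donor alongside mice given radiation alone. Record weights before irradiation and daily from injection, especially at 24–48 hours. Then build your curves from weekly human CD45-positive, CD56-positive counts, allowing for peaks that differ by tens of times between donors.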